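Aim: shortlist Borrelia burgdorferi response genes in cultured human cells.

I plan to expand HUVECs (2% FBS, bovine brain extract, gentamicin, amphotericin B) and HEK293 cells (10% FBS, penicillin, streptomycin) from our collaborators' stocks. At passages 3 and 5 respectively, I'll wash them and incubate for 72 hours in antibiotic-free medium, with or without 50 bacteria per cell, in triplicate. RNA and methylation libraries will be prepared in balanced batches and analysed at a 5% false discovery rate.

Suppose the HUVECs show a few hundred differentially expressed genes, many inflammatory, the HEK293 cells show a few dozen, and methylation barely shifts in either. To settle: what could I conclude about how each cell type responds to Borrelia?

The obvious reading is that HUVECs mount an inflammatory response to Borrelia, HEK293 cells respond weakly, and neither remodels its methylation much within 72 hours. This fits the biology. Endothelial cells are equipped to sense bacteria and make chemokines and adhesion molecules, whereas HEK293 cells express little TLR2, the main receptor for Borrelia lipoproteins. Inflammatory transcription also needs no change in CpG methylation.

Could mycoplasma in the borrowed stocks undo this? It is invisible in routine culture, and these antibiotics would not reliably exclude it. However, exposed and control wells come from the same stock and spend the same time without antibiotics, so contamination alone would not generate a list of differences between them. It would have to alter the response to Borrelia, most plausibly by stimulating the same lipoprotein-sensing pathways beforehand and blunting further induction.

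That is a poor fit to these results. The HUVECs are only at passage 3 and still show a broad inflammatory response, which argues against serious masking. Contamination is more plausible in a long-established line such as HEK293, but clean HEK293 cells would be expected to respond weakly anyway. Nor does stable methylation over three days need a hidden cause. The results don't prove the stocks are clean, which is the job of the routine PCR on incoming cells, but mycoplasma is unlikely to explain this pattern.

The straightforward reading holds. Under these culture conditions, the HUVECs show a substantial, largely inflammatory transcriptional response, and the HEK293 cells show a limited one. Neither shows a large methylation change at 72 hours, although triplicates could miss small shifts. I'll build the shortlist from the HUVEC genes, ranked by effect size and consistency, and keep the HEK293 genes as a secondary list, marking any that move the same way in both.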